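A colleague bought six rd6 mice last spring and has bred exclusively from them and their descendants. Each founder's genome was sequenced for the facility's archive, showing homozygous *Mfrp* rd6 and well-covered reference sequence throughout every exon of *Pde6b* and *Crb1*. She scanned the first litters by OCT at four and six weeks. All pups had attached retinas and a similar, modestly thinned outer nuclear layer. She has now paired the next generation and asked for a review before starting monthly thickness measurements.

Her work is sound, and she can begin. The concern with purchased rd6 mice arises when *Pde6b* has been cleared only by an rd1 assay. That test looks at exon 7 and misses rd10 in exon 13, so unnoticed carriers can produce pups that lose the outer nuclear layer by six weeks.

Here, every exon of *Pde6b* was read in every founder and matched the reference. That includes the rd10 position, and no outside animal has entered since. There was no rd10 allele for these pups to inherit, so a separate exon 13 reaction would repeat an answer she already has. The same data exclude rd1 and rd8, and the uniform early scans fit ordinary rd6 disease.

She should image the cohort monthly alongside age-matched wild-type controls, keeping the retinal location and layer boundaries constant. She can average the two eyes of each mouse and model thickness against age, allowing for repeated measurements and litter. The resulting decline can be reported as the course of rd6 degeneration in her colony.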